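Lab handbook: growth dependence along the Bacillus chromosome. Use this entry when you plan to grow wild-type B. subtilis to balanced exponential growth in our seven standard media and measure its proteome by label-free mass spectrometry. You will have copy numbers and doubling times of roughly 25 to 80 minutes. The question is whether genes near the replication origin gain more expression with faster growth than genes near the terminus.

All seven media belong to a single dataset, and an origin-to-terminus decline in slopes is significant in some datasets and not in others.

1. Add independent wild-type, steady-state datasets, each spanning at least twofold in growth rate. Pooling more conditions strengthens the positional association, though no sufficient number is known.
2. Convert to copy fractions on one genome, keep genes seen in at least half of a dataset's conditions, and add 10⁻⁸ so that zeros have logarithms.
3. Fit ln(fraction) against growth rate per dataset. Repeat without zeros to check their influence.
4. Compare slope signs, spread, and each dataset's rank and linear position trends. This step matters most, because it reveals whether your answer depends on the source.
5. Average the slopes of widely shared genes with weights of 1/SE², where SE is the standard error. Inspect the weights, since small datasets can look precise by accident. Don't count on a clear trend in B. subtilis even then.
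6. Report every dataset's trend, and label the combination a weighted average. If only ours declines, record the decline as unconfirmed.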